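A behavioural scientist would naturally assume that a mouse crossing a balance beam at normal speed is normally coordinated. An impaired animal, however, may drop onto its belly and crawl over just as quickly, leaving no trace in the timings.

A neurophysiologist might equally trust normal calcium signals in axons. Yet fly neurons expressing a bacterial sodium channel can produce them while barely firing, probably through slower electrical events. Either measurement conceals a switch of means.

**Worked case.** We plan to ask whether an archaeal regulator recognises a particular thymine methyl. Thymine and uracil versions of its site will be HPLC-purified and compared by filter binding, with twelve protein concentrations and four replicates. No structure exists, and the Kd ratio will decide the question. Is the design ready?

Once again, a defect is judged by an achievement that other means could preserve. Methyl loss corresponds to the impairment, affinity to speed, and a reshaped complex to crawling. If this regulator can adapt, a useful methyl will appear dispensable.

The design cannot yet support a negative answer. Uracil can leave affinity nearly intact despite recognition, probably through compensating distortion, although the evidence comes from a single phage repressor. Include C:G and 5-methyl-C:G duplexes, and compare DNase I patterns for each variant without protein and at saturation. Restored binding with a normal methylcytosine footprint supports recognition. If both cytosine duplexes lose specific binding and uracil has no effect, report the contact as unresolved.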